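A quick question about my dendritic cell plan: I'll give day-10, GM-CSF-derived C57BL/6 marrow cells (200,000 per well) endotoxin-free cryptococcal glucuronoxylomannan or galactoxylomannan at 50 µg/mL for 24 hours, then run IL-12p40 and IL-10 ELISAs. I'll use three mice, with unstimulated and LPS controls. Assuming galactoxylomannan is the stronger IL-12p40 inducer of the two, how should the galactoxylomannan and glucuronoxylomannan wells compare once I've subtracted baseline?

The obvious expectation is more IL-12p40 in the galactoxylomannan wells, and subtracting each mouse's baseline from both treatments leaves that gap intact. Could 50 µg/mL be too little to show it? That would require both responses to sit near background, but this is a substantial dose for a polysaccharide stimulus, p40 is secreted abundantly, and 200,000 cells over 24 hours should give plenty to measure. A submaximal response is also fine for comparing them at equal mass.

So the expectation holds. Galactoxylomannan should give the larger baseline-subtracted IL-12p40 value, with glucuronoxylomannan lower and possibly near zero, though IL-10 is regulated separately and needn't follow that order.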